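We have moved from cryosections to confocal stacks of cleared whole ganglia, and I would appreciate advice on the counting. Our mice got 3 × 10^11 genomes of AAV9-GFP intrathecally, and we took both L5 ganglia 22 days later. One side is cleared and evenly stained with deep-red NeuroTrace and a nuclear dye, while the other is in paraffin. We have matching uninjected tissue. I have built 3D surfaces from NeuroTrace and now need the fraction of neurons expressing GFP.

Start by searching the GFP volume for neurons that lie outside your surfaces. With this dose and route, some intensely expressing cells can lack NeuroTrace altogether, so they get no surface and your fraction comes out low. Imaging the entire ganglion does nothing to remove that bias.

Use coded, unsaturated stacks, and step through each candidate to confirm a neuron-sized body around an identifiable nucleus. Set equivocal objects aside. Apply the same intensity cutoff, taken from uninjected ganglia, to old and new objects. With N original surfaces, P positives among them and A newly found positives, give each animal's 100 × (P + A)/(N + A) as well as 100 × P/N. The adjustment lacks formal validation, and showing both reveals whether it matters.

While scrolling, note any balls of crowded small nuclei. These may be satellite cells occupying a dead neuron's place, so keep them out of the totals. Cut the paraffin side for H&E and have mononuclear cells and nodules graded blind. If lesions turn up, report them and express transduction relative to surviving neurons.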